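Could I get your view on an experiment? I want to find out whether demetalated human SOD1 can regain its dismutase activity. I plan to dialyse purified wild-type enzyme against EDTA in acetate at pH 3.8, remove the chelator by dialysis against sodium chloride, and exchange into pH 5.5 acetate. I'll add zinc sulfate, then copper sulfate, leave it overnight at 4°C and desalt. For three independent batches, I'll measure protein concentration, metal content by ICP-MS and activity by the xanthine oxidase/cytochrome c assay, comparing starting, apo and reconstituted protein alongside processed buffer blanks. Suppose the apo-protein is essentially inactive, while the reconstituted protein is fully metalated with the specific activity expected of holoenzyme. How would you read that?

Recovered activity could in principle come from something other than rebuilt SOD1, and loose copper is my first suspect, since it can dismutate superoxide and interfere with xanthine oxidase. Here, though, the protein is desalted, and processed blanks should reveal copper carried through in solution. Blanks would miss copper stuck to the protein surface, but a substantial excess would show by ICP-MS. It would be quite a coincidence for stray metal to give both the expected stoichiometry and the expected specific activity.

Next I wonder whether the enzyme ever lost its metals, since SOD1 holds them tightly. EDTA at pH 3.8 is suitable because protonation weakens the binding sites, and the apo sample's metal content tests removal directly. Its inactivity also means surviving holoenzyme cannot explain the recovery. EDTA can cling to SOD1 and hinder reconstitution, but the sodium chloride dialysis is there to displace it, and important carryover would work against the result you describe.

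Metals could also enter the wrong sites, which ICP-MS would not distinguish. Adding zinc before copper at pH 5.5 is a reasonable way to favor native occupancy, and extensive zinc occupation of the copper site would lower specific activity. Lasting acid damage should lower it too. No reductant is used, so the stabilizing disulfide should survive, and the starting protein provides a direct benchmark for any loss.

I would read this as strong evidence that demetalated wild-type human SOD1 regains essentially full dismutase activity when supplied with zinc and copper under these conditions. That conclusion concerns previously matured protein in vitro, leaving open how newly made SOD1 acquires its metals in cells. I am confident that the risk of an artifact is small, and I would go ahead as planned.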